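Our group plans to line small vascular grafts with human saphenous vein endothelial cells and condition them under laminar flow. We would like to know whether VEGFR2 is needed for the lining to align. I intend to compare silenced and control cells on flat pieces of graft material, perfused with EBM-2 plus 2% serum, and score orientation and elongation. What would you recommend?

Add a matching set in M199. In umbilical vein cells, VEGFR2 knockdown suppresses alignment and elongation in M199 while leaving both intact in EBM-2, even at equal serum without supplements. Whether saphenous cells on graft material do likewise needs checking. Run one donor's silenced and control cells in both media, with 2% serum and identical shear, confirm depletion and coverage, and test whether the knockdown effects differ. If they agree, limit your claim to those conditions. Otherwise, report medium dependence and continue in whichever medium shows the defect.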